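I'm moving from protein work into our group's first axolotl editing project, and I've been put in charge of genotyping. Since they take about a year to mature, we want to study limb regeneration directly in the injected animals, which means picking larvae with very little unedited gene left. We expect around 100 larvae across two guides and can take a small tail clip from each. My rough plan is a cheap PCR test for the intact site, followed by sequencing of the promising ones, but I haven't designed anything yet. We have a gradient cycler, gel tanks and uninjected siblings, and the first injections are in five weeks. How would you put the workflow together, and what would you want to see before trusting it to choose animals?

I'd sequence amplicons from all 100 larvae, and use the intact-site PCR only if you need to cut costs. Injected animals are mosaic, and endpoint PCR can give similar bands at 5% and 30% unedited. It also can't distinguish frameshifts from in-frame edits that may leave working protein.

Order flanking primers now, giving about 250 bp for barcoded amplicon sequencing or 500 to 700 bp for Sanger. Test them on siblings and sequence the parents if possible, since polymorphisms can block a guide or primer. Take 1 to 2 mm tail clips under anaesthetic, house larvae individually, and use a column extraction, as the huge genome means few target copies per nanogram. Use about 100 ng per PCR. A few thousand reads each, analysed with CRISPResso2, is plenty. Sanger with ICE or TIDE is quicker for small batches, but unreliable below roughly 5 to 10%.

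For a prescreen, end one primer three or four bases past the cut and use plain Taq, because proofreading enzymes remove the discriminating mismatch. Choose the annealing temperature on a gradient using sibling DNA and synthetic templates carrying one-base indels. If those indels still amplify, titrate MgCl₂ down from the usual 1.5 mM, in small steps around 0.8 to 1.0 mM, to discourage mismatched priming. The window is narrow and results vary between labs, so check that sibling DNA still amplifies reliably. Run about 28 to 30 cycles on equal DNA inputs, with a flanking control for each larva. Don't insist on a blank lane, since a sensitive assay can detect about 1% wild type.

Before trusting it, I'd want mixtures containing 0, 5, 10, 25 and 100% wild type, at genomic copy numbers, to separate reproducibly around your cutoff. I'd then sequence the first 20 larvae regardless of band strength to check the ranking. If it disagrees, sequence everything.

Set your criteria beforehand, for example under 10% unedited and over 80% frameshift reads. Tail only approximates limb, so genotype the limb you remove at amputation too, and look for the same phenotype with both guides against control-injected siblings. Checking a few embryos a week after injection will reveal a weak guide while there is still time to replace it.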